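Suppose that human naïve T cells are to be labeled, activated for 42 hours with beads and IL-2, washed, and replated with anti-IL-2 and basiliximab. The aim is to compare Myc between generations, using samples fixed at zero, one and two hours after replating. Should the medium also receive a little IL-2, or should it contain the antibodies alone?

Withdrawing a factor that supports survival can leave too few cells to measure. This requires time, however, because the losses must accumulate before the sample is taken. They do accumulate in a four-day division assay, where blockade alone makes the late plateau unreliable. In that assay, about 30 U/mL IL-2 is added with both blockers, preserving cells without lengthening their division.

In the present case, the last sample is fixed two hours after the cells leave an IL-2-rich culture. Death from cytokine withdrawal develops over many hours to days, so essentially the same population will be available at every point.

Use the antibodies alone. Wash twice, replate with 5 µg/mL anti-IL-2 and 1 µg/mL basiliximab, fix on schedule, and compare Myc staining across the dye peaks.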